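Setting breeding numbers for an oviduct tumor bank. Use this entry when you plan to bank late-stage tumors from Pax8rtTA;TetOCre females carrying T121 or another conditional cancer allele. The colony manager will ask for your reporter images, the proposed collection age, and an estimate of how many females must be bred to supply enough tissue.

Examine the thymus before calculating numbers.

1. Image treated and never-treated reporter thymus beside oviduct, with epithelial staining and Cre-negative controls. Thymic epithelium recombines without doxycycline even when oviduct does not.
2. If it is labeled, pilot your genotype on and off drug until collection age, comparing breathing and thymus weight with Cre-negative littermates. Yield depends on every organ the allele could harm.
3. Budget from pilot survival. With T121, thymic overgrowth, likely leak-driven, kills nearly all mice within about two months, so obtain late tumors from organoid grafts.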